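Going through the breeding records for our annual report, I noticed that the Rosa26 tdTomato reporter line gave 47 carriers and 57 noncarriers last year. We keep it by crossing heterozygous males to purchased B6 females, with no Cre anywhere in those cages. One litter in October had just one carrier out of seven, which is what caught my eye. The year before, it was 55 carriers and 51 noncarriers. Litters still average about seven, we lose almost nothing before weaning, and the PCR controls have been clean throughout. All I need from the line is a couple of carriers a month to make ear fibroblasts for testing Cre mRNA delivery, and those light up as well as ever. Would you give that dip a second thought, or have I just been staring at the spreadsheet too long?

You've been staring at the spreadsheet too long. With 104 pups you'd expect 52 carriers, give or take about five, so 47 is ordinary sampling noise. A split at least that uneven turns up in nearly four years out of ten. Pool the two years and you have 102 carriers out of 210, or 49%.

The October litter is just as unremarkable. One carrier or none out of seven happens once in sixteen litters, and you had about fifteen, so you'd expect roughly one like it each year. Steady litter sizes, good survival, clean controls and fibroblasts that still light up all say the line is healthy.

For the report, you could write, "Of 104 offspring, 47 (45%) were carriers, consistent with the expected 50% Mendelian transmission." You're getting about four carriers a month and need two, so keep breeding as you are.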